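A solid chosen merely to hold a sample offers countless weak binding sites, whose combined effect can match that of specific recognition.

Consider beads bearing DNA designed to capture lead. In dilute buffer, the DNA backbone and support retain several metals regardless of sequence, so lead recovery exaggerates recognition. Loading and washing in mildly acidic magnesium chloride improves selectivity, probably by occupying those sites.

Absorbents used to collect salmon mucus cause the opposite error. Wipes preserve the antibody IgM but lose the immune protein C5, whereas gauze does the reverse, probably because each binds different proteins. In both cases the support takes a share. Measuring what it retains gives too much, and measuring what escapes gives too little.

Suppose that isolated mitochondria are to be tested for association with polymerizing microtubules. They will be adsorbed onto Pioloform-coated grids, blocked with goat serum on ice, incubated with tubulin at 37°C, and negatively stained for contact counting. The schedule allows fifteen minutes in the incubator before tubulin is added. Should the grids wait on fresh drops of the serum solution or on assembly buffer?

This support is expected to stay inert under conditions different from those of its preparation. Any sites then vacant can take up whatever arrives next. The film resembles the beads, and microtubules resemble the indiscriminately captured metals. Since retained material is scored, accidental contacts would exaggerate mitochondrial binding.

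Formvar, a related film, can hold microtubules at 37°C when blocked only on ice, possibly because warming exposes new sites. Buffer supplies nothing to cover them. Choose the serum, at 10% with protease inhibitors at 1:100, for 15 minutes at 37°C, and rinse briefly before adding tubulin. As the absorbents show, materials differ, so Pioloform needs its own check. Compare sample-free grids given no block, the cold block, or both blocks. The first should show polymerization and the last almost no microtubules. If many remain, lengthen the warm block and retest.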